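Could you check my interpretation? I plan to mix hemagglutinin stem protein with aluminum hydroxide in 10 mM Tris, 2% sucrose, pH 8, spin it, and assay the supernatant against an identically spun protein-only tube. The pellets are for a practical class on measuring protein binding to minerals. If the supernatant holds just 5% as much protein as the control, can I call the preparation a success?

Judging a preparation by how much sticks can be risky, because an early achievement says little when further steps must also succeed. In immunization, this protein can be over 90% bound in your low-salt buffer and still raise a poor response in mice, while a version with 140 mM NaCl does much better.

That mistake requires a later function for binding to stand in for. Your class has none, since binding is the very thing being taught and measured. The protein-only tube also accounts for material that precipitates by itself or clings to plastic.

So yes, you could conclude that about 95% adsorbs under these conditions. Keep your buffer, and have the students calculate the bound fraction as one minus the ratio of sample to control supernatant concentrations.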